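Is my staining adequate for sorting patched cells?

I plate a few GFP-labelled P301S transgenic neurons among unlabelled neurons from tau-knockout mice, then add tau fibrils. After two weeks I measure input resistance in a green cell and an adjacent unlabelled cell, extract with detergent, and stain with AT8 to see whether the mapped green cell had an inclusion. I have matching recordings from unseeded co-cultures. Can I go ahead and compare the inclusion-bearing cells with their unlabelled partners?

Yes, your staining suits that comparison. Extraction causes trouble when the control neighbours also express mutant tau. Seeding can give such cells diffuse or punctate AT8 signal that detergent removes, so affected neurons get counted as healthy. Findings on this are sparse and differ between labs, so anyone using P301S neighbours should check unextracted seeded and unseeded cultures first.

Your unlabelled partners are tau knockouts. They make no tau for the seeds to recruit, so they have no early tau pathology of their own for extraction to hide.

Score the green cells for inclusions blind to the recordings, using fixed imaging settings. Calculate the green-minus-unlabelled difference in input resistance for each pair, and analyse it with coverslip and preparation accounted for. Compare that with the same difference in your unseeded co-cultures, since the genotypes may differ at baseline. Those recordings also let you check whether seeding shifted the knockout cells, for example through the network. Finally, confirm that the conclusion survives a reasonable change in the inclusion threshold.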